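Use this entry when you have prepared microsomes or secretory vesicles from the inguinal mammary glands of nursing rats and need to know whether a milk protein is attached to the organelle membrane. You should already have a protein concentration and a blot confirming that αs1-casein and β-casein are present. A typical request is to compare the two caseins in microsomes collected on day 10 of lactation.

Keep everything at 4°C, include protease inhibitors, and carry an unpermeabilised control throughout.

1. Dilute 100 µg of protein five- to tenfold to 250 µl in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% (v/v) Tween 20 and 0.1% (w/v) saponin. This step matters most, because saponin opens the organelles while the buffer dissociates casein micelles. Do not substitute pH 11.2 carbonate. Even with saponin, DTT and 1 M KCl, it leaves enough luminal protein to misclassify a casein, and part of that residue floats. Do not increase the Tween either, since 1% removes some bound αs1-casein.

2. Incubate for 30 minutes and spin for one hour at 110,000 g. Save the supernatant, which holds the released contents.

3. Wash the pellet in 10 mM HEPES pH 7.4 for 15 minutes and spin again to remove carryover.

4. Resuspend in 0.5 ml of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl and 2 mM EDTA. Mix in 1.5 ml of 80% sucrose in the same buffer, giving 60%, and overlay with 2 ml of 40% and 0.5 ml of 10% sucrose. These layers are needed because the membranes rise poorly in 5–40% gradients.

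5. Spin for 15 hours at 35,000 g and take 1 ml fractions from the top. The first three hold the membranes, now separated from dense material.

6. Blot the supernatant, every fraction and the pellet. Calnexin should float, and essentially all protein disulfide isomerase should be in the supernatant, since its retention means extraction was incomplete. Never skip these markers, as the buffer's advantage rests on qualitative rat blots.

7. Score the caseins, expecting some floating αs1-casein and no detectable β-casein in the gradient. Word your conclusion cautiously, because retention may reflect binding to either lipid or protein, and release does not rule out weak binding in the cell.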